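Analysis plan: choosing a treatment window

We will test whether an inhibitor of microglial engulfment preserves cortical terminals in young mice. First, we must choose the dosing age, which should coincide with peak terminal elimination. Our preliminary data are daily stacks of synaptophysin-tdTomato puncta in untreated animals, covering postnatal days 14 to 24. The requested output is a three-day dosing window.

We will choose the window with the steepest net decline in puncta per volume, calculated per field as 100 × (D₂ − D₁)/D₁ and summarized by animal. This identifies net loss, which may not coincide with peak elimination.

We will not rank ages by overnight disappearances. Immature puncta travel, divide and fuse within minutes, so apparent elimination would be exaggerated, probably favoring too early a window. Large puncta also travel, so size filtering cannot rescue that ranking. Individual behavior will be assessed only in additional movies sampled twice a minute.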